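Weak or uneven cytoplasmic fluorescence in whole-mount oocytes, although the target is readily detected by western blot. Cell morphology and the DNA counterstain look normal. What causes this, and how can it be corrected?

The likeliest cause is poor antibody penetration. An oocyte is a very large cell, and proteins packed into dense cytoplasmic structures can be inaccessible after fixation yet blot readily. DNA dyes are small, so a normal counterstain says little about antibody access.

Start by fixing in fresh 2 to 4% paraformaldehyde for 20 minutes at room temperature, then permeabilise in 0.5% Triton X-100 for 20 to 30 minutes. For most targets, block for an hour in 3% BSA, incubate in primary overnight at 4°C with gentle rocking, and allow two hours for the secondary. Keep the oocytes separated and submerged. If a bright rim surrounds a dark centre, titrate the primary upwards and try a Fab secondary, since abundant antigen can trap antibody at the periphery. Brief zona removal in acid Tyrode's before fixation can also help.

With mouse cytoplasmic lattice proteins such as PADI6 and MATER, a night in primary, or in buffer beforehand, can itself create a rim, probably because incompletely fixed protein moves. For these, fix in 4% for 30 minutes and give one hour of primary at room temperature the same day. The effect varies between labs, so check both schedules side by side.

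The next possibility is a masked epitope, or an antibody that recognises only denatured protein. Compare methanol fixation for ten minutes at minus 20°C, or gentle heat retrieval in pH 6 citrate. Conversely, soluble proteins can wash out of underfixed cells, so fix completely before adding detergent.

Imaging can also contribute. Signal that fades steadily away from the coverslip suggests a refractive index mismatch, which improves with a water immersion objective and aqueous medium.

The quickest way to separate these is to split one batch between your current method, stronger permeabilisation and methanol, including a secondary-only control and a proven cytoplasmic antibody. Compare equatorial sections at identical settings. A centre that fills in with more detergent indicates restricted access, while rescue by methanol alone suggests crosslinking was responsible. If only the control antibody works, suspect your primary or low abundance, remembering that a blot pools many oocytes.

In that case, try an antibody against another epitope, tyramide amplification, or a tagged construct expressed at low levels. Confirm any recovered signal in knockout or depleted oocytes if available.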